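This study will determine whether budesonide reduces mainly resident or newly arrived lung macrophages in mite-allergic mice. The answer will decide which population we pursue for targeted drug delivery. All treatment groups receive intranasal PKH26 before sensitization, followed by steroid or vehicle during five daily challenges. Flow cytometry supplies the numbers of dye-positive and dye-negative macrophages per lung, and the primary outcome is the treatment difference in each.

Before estimating drug effects, we will examine both allergen-exposed arms after the first and last challenges, against labeled saline and dye-free allergic controls. Transient dendritic cell labeling could imitate a change in residents while escaping baseline and terminal checks. Negative monocytes and granulocytes will not count as clearance. We will gate dendritic cells as CD64-low and MerTK-low and tabulate labeled numbers and fractions. If they are positive, treatment effects must survive their stricter exclusion, and residency will require independent support. Initial interstitial labeling will be quantified as that compartment's reference and will not disqualify animals.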